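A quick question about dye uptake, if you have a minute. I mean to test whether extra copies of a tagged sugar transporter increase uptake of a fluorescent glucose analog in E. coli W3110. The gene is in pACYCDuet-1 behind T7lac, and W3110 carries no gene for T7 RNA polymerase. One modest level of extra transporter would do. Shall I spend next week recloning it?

Blot first. In E. coli U65, also without T7 polymerase, a modified Duet plasmid gives above-native, IPTG-dependent amounts of the regulator RutR. Your combination might or might not do likewise, and if it does, recloning wastes the week.

Grow cells at 0, 3, 10, 100 and 1000 µM IPTG, harvest at OD600 0.6, and immunoblot for the tag beside empty vector, normalizing to total protein. If no dose gives a suitable amount, change vectors. If one does, keep the plasmid and measure uptake against empty vector at that dose.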